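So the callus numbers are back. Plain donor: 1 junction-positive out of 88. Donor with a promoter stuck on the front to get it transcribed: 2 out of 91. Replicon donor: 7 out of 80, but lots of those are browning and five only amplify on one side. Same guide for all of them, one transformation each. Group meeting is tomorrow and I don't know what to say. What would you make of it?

I'd say that the replicon is the most promising lead, but you haven't yet shown that it gives more usable knock-ins. The rates are 1.1%, 2.2% and 8.8%, and one versus two positives tells you nothing about transcription. The replicon beats the plain donor nominally (Fisher's exact p is about 0.03), but that is one transformation each, and only two of its 80 calli amplify on both sides. Show one-sided and two-sided counts separately for all three donors.

The five one-sided calli have three likely explanations:

1. They may be real partial events, with recombination at one end and end joining at the other, which is common in plants. Long-range PCR with both primers outside the arms, followed by sequencing, should reveal this, although the short wild-type allele will compete.
2. They may be PCR artefacts, because abundant replicon DNA encourages template switching. Test wild-type DNA spiked with plenty of donor plasmid.
3. One junction assay may be less sensitive. Suspect this if all five fail on the same side, which you can check tonight, and try new primers.

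The browning could well be Rep toxicity, though Agrobacterium overgrowth or harsh selection can look similar. If junction-negative replicon calli also brown while the other groups stay healthy, that points to the replicon. Move the healthy parts of every positive to fresh medium now, and start regenerating the two-sided ones first.

Don't write off the transcribed donor, since you have tried only one placement. A promoter at the front can do nothing where U6 outside the right arm, reading back into the donor, helps. The better end may vary by locus, so compare U6 at each end with no promoter, ideally in a quick transient assay, with guide sites flanking each whole module.

For the next round, I'd propose plain, replicon and the better U6 donor in three independent transformations of about 100 calli per construct, with a shorter callus phase and indel rates measured to confirm comparable cutting. Score sequence-confirmed events that regenerate. If browning persists, weaken Rep expression or go with the best non-replicating donor.

Your slide could read: "The replicon gave more junction-positive calli in a first trial, with two candidate complete insertions. The front-end promoter was inconclusive. Sequencing, regeneration, repeats and a reverse promoter at the other end are next."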